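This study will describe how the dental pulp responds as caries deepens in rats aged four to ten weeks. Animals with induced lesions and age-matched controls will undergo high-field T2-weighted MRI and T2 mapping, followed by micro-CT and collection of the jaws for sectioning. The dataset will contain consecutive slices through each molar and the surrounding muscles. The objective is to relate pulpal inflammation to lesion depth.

The primary imaging outcome will be the spatial pattern of pulp signal. Horn brightness alone will not count as disease, because it occurs in nearly all sound molars and looks similar under moderate caries.

Lesions will be staged independently by micro-CT as middle-third, inner-third or exposed. Scans before six weeks will be analyzed separately because apices may be open. Using same-age sound teeth as the reference, readers will examine adjacent slices and record horn-only brightness as indistinguishable from normal, wider coronal brightness as suspected spreading inflammation, and darkness around an exposure as suspected severe inflammation.

The secondary outcome will be maximum pulp intensity immediately beneath the lesion divided by maximum deep masseter intensity in the same slice, with muscle stability verified on T2 maps. This ratio is expected to fall at exposures and will not be used to rank unexposed lesions.

Because diagnostic accuracy is unknown, the classification must leave held-out sound teeth negative and will be compared with CD43 and CD68 staining. Early pulpitis will be determined by histology only.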